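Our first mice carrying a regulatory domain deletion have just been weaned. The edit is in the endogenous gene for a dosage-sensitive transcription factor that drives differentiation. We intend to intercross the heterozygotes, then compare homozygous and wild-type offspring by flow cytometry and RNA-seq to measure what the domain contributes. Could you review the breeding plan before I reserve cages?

Import a null allele now and reserve cages for a second cross. Removing a regulatory domain can raise the protein two- to threefold. Homozygotes then have normal gene copy number but excess weakened protein, which can soften even an obvious defect.

Alongside your intercross, mate Δ/+ with +/−. A quarter of the pups will be Δ/−. Arrange a complete-loss reference as well, using conditional deletion if nulls die.

Before ordering libraries, measure the factor in stage-matched cells by intracellular flow against a retained region. Convert geometric means to R = (mutant − null)/(wild type − null). Whichever of Δ/Δ and Δ/− comes closest to one becomes your main comparison with wild type. Should Δ/− fall below normal, compare it with +/− too.

Phenotype both mutants. A stronger defect with less protein in Δ/−, while +/− stays near normal, points to compensation. Confirm that stages match before scaling any effect to the null.

Some deletions leave abundance unchanged, and the evidence is too narrow to predict which, so measure every new allele.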